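Between 1 and 5 ppm, proton NMR spectra of fecal extracts can ride on a broad, variable swell, probably from large molecules that survive extraction. Each metabolite's measured area includes some of it, which overstates concentrations.

Similarly, when flavonols are screened against red fluorescent parasites in host cells, some raise the background even after washing, probably because retained compound fluoresces. The drug then seems weaker than it is. Both assays assign a mixed signal to a single source.

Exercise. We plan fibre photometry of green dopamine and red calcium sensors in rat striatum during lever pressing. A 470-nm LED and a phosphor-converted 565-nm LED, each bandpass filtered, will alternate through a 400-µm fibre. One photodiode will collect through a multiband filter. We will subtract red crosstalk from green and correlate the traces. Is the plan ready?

Solution. The photodiode accepts both colours at all times, so unintended fluorescence will be assigned to whichever sensor is supposedly being excited. Calcium corresponds to the metabolite or parasite, and the dopamine sensor to the swell or flavonol. Its light would dilute red ΔF/F and could suggest tighter coupling than exists. We cannot remove this contributor as ultrafiltration removes the NMR background, but we can avoid exciting it.

Phosphor-converted 565-nm LEDs have an additional peak near 425 nm that can penetrate a narrow filter and excite green sensors. In a photometer this is only a suspicion, since its dichroic mirrors might discard the violet. Settle it by reading a green-only sample under that LED with and without a 450-nm longpass in its excitation path. If the reading falls beyond ordinary transmission loss, keep the longpass installed before interpreting or subtracting the red trace.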